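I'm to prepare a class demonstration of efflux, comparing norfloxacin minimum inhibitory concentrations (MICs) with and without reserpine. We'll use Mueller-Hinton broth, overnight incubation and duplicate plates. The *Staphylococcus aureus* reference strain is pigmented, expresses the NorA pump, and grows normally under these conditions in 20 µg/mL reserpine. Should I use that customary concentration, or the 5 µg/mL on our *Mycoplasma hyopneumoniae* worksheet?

An additive will sit on the cells throughout, and general injury can imitate specific inhibition. Fly researchers meet this when a toxin meant only to silence smell neurons also damages their axons. It explains the worksheet too: 20 µg/mL slows *M. hyopneumoniae* and can fake efflux, whereas 5 spares the strains tested.

For that error to arise, though, reserpine alone must hinder growth. My strain grows normally at the full dose, in this broth, over this period. Borrowing the mycoplasma dose would only risk weaker pump inhibition.

I'll use 20 µg/mL with the ordinary growth and solvent controls. Students will divide the MIC without reserpine by the MIC with it, and take a reproducible ratio of four or more as evidence of efflux.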